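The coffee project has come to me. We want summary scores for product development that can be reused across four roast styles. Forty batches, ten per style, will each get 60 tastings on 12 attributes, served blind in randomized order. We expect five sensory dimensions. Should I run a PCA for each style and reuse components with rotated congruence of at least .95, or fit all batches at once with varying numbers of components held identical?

Anyone in sensory work would first ask about expectation and serving order, but blind, randomized presentation covers those.

Thinking about the first route, I see that it builds several maps independently and only then asks whether they coincide. Each map records its own random bumps as if they were terrain, and draws its axes to suit itself. Some mismatch is guaranteed before any real difference enters.

My maps are the four loading matrices. An acidity dimension might be the same in every style, yet emerge with different noise in each, and tangled with smokiness in the dark roasts. I'd reject it, and we would maintain four scoring schemes while losing a common yardstick.

I'll take the second route. The .95 rule often rejects components whose true loadings are identical, and maximal congruence rotation doesn't cure that. I wouldn't want to discard a score over a .89. The useful evidence is how little explained variance disappears when I require a single set of loadings.

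After standardizing within batches, I'll fit six simultaneous component models, allowing zero through five components to be specific to style. For each intermediate model I'll divide the fit gained in reaching it by the fit gained at the next step, and favour the largest ratio, checking the plot in case an extreme is better. If repeated starts agree and the neighbouring models make no better sense, its common components become our reusable scores.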